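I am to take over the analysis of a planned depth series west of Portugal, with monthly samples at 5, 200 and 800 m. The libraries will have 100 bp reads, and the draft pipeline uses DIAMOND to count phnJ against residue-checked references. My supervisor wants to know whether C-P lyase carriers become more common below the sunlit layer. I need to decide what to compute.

A rising phnJ curve would look like an answer, but I couldn't call it the pathway's curve. In pooled short-read ocean data, phnJ and phnM climb modestly into the mesopelagic while phnI drops, although the enzyme needs all three. Surface phnJ is also often around tenfold higher than phnI. Checking reference residues doesn't prevent this, and it is still an open question which gene tracks the real carriers.

So I'll extend the pipeline to phnI and phnM. For every library, I'll work out hits per base for recA, atpD, tufA, gyrB and hsp70, and call their mean H. Each phn estimate is then hits ÷ (gene length × mean copies per carrier × H).

The important part is laying the three profiles side by side for the same months. Are they at similar levels? Do their best hits belong to the same lineages? Do they move the same way with depth?

If so, my supervisor gets one pathway trend. If even one gene runs the other way, I'll hand over all three profiles and report the direction as undetermined.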